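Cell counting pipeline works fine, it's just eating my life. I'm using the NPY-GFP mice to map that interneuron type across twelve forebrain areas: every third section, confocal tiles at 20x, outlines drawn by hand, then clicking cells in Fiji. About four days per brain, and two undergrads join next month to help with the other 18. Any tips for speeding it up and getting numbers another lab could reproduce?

I'd automate both manual steps: register sections to the Allen atlas with ABBA in Fiji, then detect cells in QuPath. Try its built-in detection first, and switch to Cellpose if processes or touching cells confuse it.

Use your hand-counted brains to tune the settings, then validate on separate sections from all twelve areas, checking misses and false positives separately because they cancel in totals. Decide how dim a cell can be and still count, then freeze the imaging and detection settings. A reporter may mark different cell types in different regions, so check GFP against NPY staining or in situ on spare sections, especially where labeling is unexpectedly sparse.

Have the undergrads check registration and detections on coded images, overlapping on about 10% to measure agreement. Report densities per animal, with section thickness, z sampling and atlas version, and share the scripts. Absolute totals need stereology or an Abercrombie correction. Get one brain through before they arrive.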